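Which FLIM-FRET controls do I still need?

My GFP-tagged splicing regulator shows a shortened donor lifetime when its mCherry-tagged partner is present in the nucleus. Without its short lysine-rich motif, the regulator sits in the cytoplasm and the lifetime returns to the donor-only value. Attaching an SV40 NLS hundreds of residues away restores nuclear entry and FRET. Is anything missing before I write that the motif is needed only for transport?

Yes, you need a nuclear mutant that carries no added NLS. Whatever the readout, one basic motif might substitute for another in binding, and distance along the chain is no protection. That mechanism is unproven, but you can test your motif without relying on rescue.

Align it to the classical monopartite four-residue core and alter just the third position, where importin is most tolerant. Try alanine and a gentler replacement. Verify nuclear localization, then measure lifetimes against wild type and the deletion at similar acceptor levels. Lost FRET, backed by co-IP, implicates the motif beyond transport. Unchanged FRET leaves the basic residues' role open.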